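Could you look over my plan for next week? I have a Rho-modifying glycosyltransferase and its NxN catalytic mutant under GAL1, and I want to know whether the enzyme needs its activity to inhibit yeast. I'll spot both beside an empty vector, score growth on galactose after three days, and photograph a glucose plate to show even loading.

Score wild type against mutant on glucose as well. Some enzymes of this kind inhibit yeast without induction while their NxN mutants grow, yet galactose stops both forms. If yours behaves that way, your plan would hide the difference.

Establish equal loading by matching suspensions to an A600 of 1.0, confirm that the vector grows, and compare protein levels after brief induction. Equal inhibition on galactose leaves your question open. If either sugar shows inhibited wild type beside a growing, comparably expressed mutant, conclude that inhibition there requires catalysis.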